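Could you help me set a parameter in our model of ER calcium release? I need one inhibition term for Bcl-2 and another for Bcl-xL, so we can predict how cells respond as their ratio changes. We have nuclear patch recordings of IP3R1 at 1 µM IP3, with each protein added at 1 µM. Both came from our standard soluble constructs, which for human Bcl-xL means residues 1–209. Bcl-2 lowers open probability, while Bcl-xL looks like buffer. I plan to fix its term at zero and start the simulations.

The usual approach is to let the soluble construct stand in for the whole protein, but yours lacks the C-terminal membrane anchor, and that alone can erase Bcl-xL's inhibition of IP3R1. Purified Bcl-2 tolerates losing its anchor, so its success cannot vouch for Bcl-xL. A zero could carry a false negative into every simulation. Measure the term again as follows.

1. Express residues 1–233 with an N-terminal His6 tag, and purify on nickel resin.

2. Confirm the tail by intact mass. E. coli can clip it while leaving the tag and the gel band looking normal. If it is clipped, purify from inclusion bodies or use cell-free synthesis with nanodiscs.

3. Establish activity on membranes, since an anchorless protein can be well folded, unusually stable and still ineffective. Titrate about 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Divide release by release without Bcl-xL. Expect a good batch to halve it at a few tens of nanomolar.

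4. Find a submaximal IP3 dose from your own baselines. Start at 1 µM with 200 nM free Ca²⁺ and 5 mM ATP, because saturating IP3 can hide inhibition. Also try about 100 nM IP3 to look for sensitization.

5. Record with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle, your old construct and purified anchorless Bcl-2 as the positive control.

6. Check specificity with full-length K87D Bcl-xL, which should leave opening near baseline. This mutant is less stable, so confirm that it still protects liposomes, allowing for severalfold lower potency.

Fit your term to the full-length open probabilities divided by the vehicle value. The evidence for inhibition is limited, reports of sensitization remain unreconciled, and the anchor's role in channel regulation inside cells is untested. Run the simulations over a range of values to see whether your predictions depend on that uncertainty.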